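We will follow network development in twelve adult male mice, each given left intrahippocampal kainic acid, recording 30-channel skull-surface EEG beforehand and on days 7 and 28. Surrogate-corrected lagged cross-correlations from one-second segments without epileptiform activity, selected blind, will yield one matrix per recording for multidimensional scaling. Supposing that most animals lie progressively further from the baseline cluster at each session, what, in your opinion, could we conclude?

Increasing distance from baseline would mean that the pattern of coupling between electrodes keeps changing, even in EEG that looks free of epileptiform activity. The main question is what drives that change, since every mouse also undergoes an injection, repeated handling and four weeks of ageing.

To explain the result, these influences would have to produce a shift that exceeds the baseline spread between animals and continues growing after day 7. That is unlikely. Adult networks should be fairly stable over a month, needle injury is small and mostly subsides, and habituation tends to level off. Kainic acid, by contrast, causes status epilepticus followed by weeks of cell loss, gliosis, granule cell dispersion and emerging seizures. It is much the stronger candidate, although saline-injected mice would be needed to measure the procedural contribution.

Epileptiform discharges could also alter correlations as they become more frequent. Blind selection of clean segments removes most of this direct effect. Deep spikes invisible at the skull may remain, but would have to occupy a substantial share of segments to dominate the matrices.

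The reasonable conclusion is that background functional connectivity reorganises progressively over the four weeks, most probably because of kainate injury and the accompanying epileptogenesis. The distances should be confirmed in the original matrices, since scaling compresses them, and a shared direction of movement would indicate a common trajectory. The result would not by itself identify which connections change, or show that those changes cause or predict seizures.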